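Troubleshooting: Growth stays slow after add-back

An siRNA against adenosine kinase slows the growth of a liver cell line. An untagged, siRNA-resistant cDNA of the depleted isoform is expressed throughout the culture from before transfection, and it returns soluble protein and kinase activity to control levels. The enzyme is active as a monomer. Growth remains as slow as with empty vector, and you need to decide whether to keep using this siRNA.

Treat the slow growth as probably off-target. Failed add-back can mislead when the protein belongs to an obligate complex, because the added subunit may need its partner co-expressed to stay soluble and work. Adenosine kinase works as a monomer, however, and its activity is already restored, so there is no partner to supply.

Set this siRNA aside and test two others against different parts of the transcript. Confirm comparable depletion and repeat the growth assay. If those cultures grow normally, attribute the original defect to the first reagent.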